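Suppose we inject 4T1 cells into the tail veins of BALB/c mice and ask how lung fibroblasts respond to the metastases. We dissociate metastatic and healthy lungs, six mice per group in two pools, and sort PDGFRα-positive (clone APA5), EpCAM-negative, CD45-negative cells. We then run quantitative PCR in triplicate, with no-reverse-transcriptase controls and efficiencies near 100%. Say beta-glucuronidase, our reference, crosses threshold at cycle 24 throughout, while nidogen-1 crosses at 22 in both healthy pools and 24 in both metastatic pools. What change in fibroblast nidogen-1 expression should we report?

I start with the arithmetic. Nidogen-1 crosses two cycles before the reference in healthy lungs and level with it in metastatic lungs. At near-perfect efficiency, that two-cycle shift means a quarter as much transcript.

Could tumour cells be entering the sort and diluting the fibroblast RNA? Even if they made no nidogen-1, they would have to supply about three quarters of the beta-glucuronidase signal to explain the whole drop. 4T1 is a carcinoma line that largely expresses EpCAM and is not expected to stain like fibroblasts for PDGFRα. Some cells may lose EpCAM, but they would also need to pass the PDGFRα gate in large numbers. Contamination contributing a tenth of the reference signal would shift the result by only about 0.15 cycles, so I find this explanation unlikely.

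I also wonder about the reference, but it would need to rise fourfold per cell to create this result, and its steady threshold cycle gives no hint of that at comparable input.

I would report roughly fourfold lower nidogen-1 mRNA, a 75% reduction, in PDGFRα-positive fibroblasts from metastatic lungs, normalised to beta-glucuronidase (ΔΔCt = 2, relative expression 0.25) and seen in both pools.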